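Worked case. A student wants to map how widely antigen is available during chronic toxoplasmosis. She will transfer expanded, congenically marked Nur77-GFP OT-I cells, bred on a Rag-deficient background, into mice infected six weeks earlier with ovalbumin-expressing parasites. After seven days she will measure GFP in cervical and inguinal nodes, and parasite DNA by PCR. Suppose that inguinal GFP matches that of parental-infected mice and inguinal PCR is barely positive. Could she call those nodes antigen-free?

The familiar worry that donors might respond through a second, endogenous receptor is removed by their Rag deficiency.

The harder problem is that both measurements stand in for the thing she wants to know. Two negative proxies can seem to confirm each other, yet their agreement adds little if each can be negative while the target is present.

Both can be here. Parasite DNA is not antigen, which may linger from the acute infection. Nur77-GFP in expanded cells can be indistinguishable at day seven between infections with and without ovalbumin. Carryover from culture, induction by infection and decay after earlier stimulation are all candidates, but none is established. Her map could show a blank where cells have in fact responded.

She cannot call the nodes antigen-free, and should base the map on division. She should load the cells with CellTrace Violet just before injection, keep the node types separate, and determine the percentage of congenic donors that have lost the dye entirely. For each node type, she then subtracts the mean from time-matched parental infections. Antigen typically raises this percentage four- to sixfold, and inguinal nodes can score as highly as those draining the brain. Because divided cells travel, placing recognition in the inguinal node itself also requires an earlier harvest, or a block on node egress after homing.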